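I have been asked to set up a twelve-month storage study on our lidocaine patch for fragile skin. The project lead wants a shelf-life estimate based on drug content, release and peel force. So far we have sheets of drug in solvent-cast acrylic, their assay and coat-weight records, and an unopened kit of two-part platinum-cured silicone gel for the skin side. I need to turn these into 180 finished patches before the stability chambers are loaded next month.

The usual route would be to cure the gel on a liner and laminate it, sparing the drug some heat, but that bond can fail on removal. My peel readings could then reflect the layers separating, and I would spend a year ageing a patch that was faulty from the start. I will therefore cure the silicone directly on the acrylic, where the liquid probably wets and anchors before it sets.

First I need uniform sheets with under 1% residual solvent, because both affect cure. Our records omit solvent, so I will dry at 80 °C for an hour and measure it. I will tape the cooled sheets flat on a paper carrier, matrix upward.

Next I will mix the parts 1:1, degas, and spread with a knife wider than the matrix, within the pot life of about 30 minutes at 25 °C. My target is 15–20 mg/cm². Around 10 mg/cm² is borderline and may cure incompletely or detach. I will cure for 20 minutes at 80 °C, keeping 10 minutes at 100 °C as an alternative.

Gaps of 400–600 µm should give roughly 10–20 mg/cm², depending on the coater, so I will start at the wide end. To calibrate, I will punch equal discs, subtract uncoated mass from coated mass, and divide by disc area. After curing, I can roll on a low-density polyethylene liner and cut.

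Nothing enters the chambers until trial patches peel cleanly from a test surface. Smearing or transfer will send me back to drying, thickness and cure. I will also assay content and release, since these settings come from another formulation and I must rule out lidocaine loss or interference with the catalyst. The evidence against lamination is qualitative and covers one material pair, so I will peel a laminated sample too. Once the construction passes, I can take time-zero measurements that will support a shelf-life estimate.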